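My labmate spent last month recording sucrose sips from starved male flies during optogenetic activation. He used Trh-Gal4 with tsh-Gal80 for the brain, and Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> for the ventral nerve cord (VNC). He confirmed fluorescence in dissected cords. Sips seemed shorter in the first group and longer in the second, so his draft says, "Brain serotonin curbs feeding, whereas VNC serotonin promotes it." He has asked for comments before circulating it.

The VNC claim goes beyond the experiment. Fluorescent cords show that the intended cells are labeled, but this flip-out can also label a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. By position, those SEL cells appear to be sugar-responsive ones, which matters greatly in a sucrose assay.

The opposite effects do not rescue the claim. His two genotypes may overlap in the brain, and a handful of neurons activated alone can do the reverse of the larger population.

His priority should be to stain several brains from the behavioral genotype for the tagged effector and serotonin, then count SEL and PLP cells. Meanwhile, he should assume both groups were activated.

Next, he should add the full Trh-Gal4 driver and test all three genotypes both fed and starved for about a day. Because VNC serotonin slows locomotion, light should come on at food contact, for about two seconds, at a titrated intensity. He needs both unlit siblings and illuminated genetic controls.

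Sip lengths and the gaps between sips each need their own effect size. Roughly normal data call for Cohen's d, the difference in means over the pooled standard deviation. Other data call for Cliff's delta, the probability that a test value exceeds a control value minus the reverse probability. He can then compare signs across genotypes and states.

If these checks agree, the draft should read: "Starved males took longer sips when we activated Trh/tsh neurons, which included VNC cells and a few SEL and PLP cells."

Whether SEL activity or reduced movement explains the change is still unknown, and position is weak evidence of cell identity. A selective SEL driver would test the first idea. To restore his VNC claim, he must eliminate the brain expression, verify its absence and still see longer sips.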